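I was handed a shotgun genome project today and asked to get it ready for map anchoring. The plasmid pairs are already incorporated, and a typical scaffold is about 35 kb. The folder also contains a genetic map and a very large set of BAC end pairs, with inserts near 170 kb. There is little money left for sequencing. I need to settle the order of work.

Those inserts are about five scaffolds long, so they will skip neighbors. However many I have, I risk interleaved chains padded with false gaps. That makes a middle-distance step essential, and it may cost nothing. I'll look for an independently assembled, collinear close relative. Even a draft in many pieces should cross many of my breaks. I'll find unique anchors and join scaffolds that lie consecutively on it, requiring two supporting observations each time. The relative supplies order and orientation, while every base stays ours. The BACs go in afterward.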